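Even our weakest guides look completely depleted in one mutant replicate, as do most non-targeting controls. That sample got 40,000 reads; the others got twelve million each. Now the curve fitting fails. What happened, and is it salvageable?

That sample almost certainly just has too few reads. At 300 times less depth, many guides get zero counts by chance, which looks like complete depletion even for controls. Logs of those zeros, or a floor of identical pseudocount values, probably break the fit. Normalizing can't restore the missing information, but the replicate is probably recoverable from leftover library or DNA.

First compare raw and mapped reads. If there are millions of raw reads, check trimming and the guide reference, and look for primer dimer. If raw reads are scarce too, look for the sample's index among the undetermined reads, since a sample sheet error only needs demultiplexing again.

Otherwise, run the library on a gel and quantify it by qPCR. A good product suggests underpooling, so resequence it. A faint or missing product means repeating the PCR from cleaned-up DNA or a saved pellet. If a few guides still dominate at full depth after a fresh preparation, suspect a culture bottleneck, which sequencing won't fix.

Meanwhile, exclude that sample and refit. Two good mutant replicates will support a usable analysis if you report the exclusion, but with only one I'd repeat the culture alongside a wild type.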